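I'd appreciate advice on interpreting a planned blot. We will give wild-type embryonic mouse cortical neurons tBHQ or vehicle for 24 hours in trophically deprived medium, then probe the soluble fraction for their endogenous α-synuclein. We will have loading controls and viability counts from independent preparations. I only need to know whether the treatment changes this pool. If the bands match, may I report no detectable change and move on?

Yes, you may. A flat result with tBHQ is misleading when someone uses it to decide whether Nrf2 can lower over-expressed α-synuclein in these neurons. There, 10 µM tBHQ has no detectable effect even after trichostatin A has de-repressed Nrf2, while trichostatin A followed by 250 nM CDDO-TFEA lowers the protein.

You are measuring the endogenous soluble pool, which that effective combination also spares. Matching bands would therefore give you no reason to switch drugs.

Quantify the bands within the linear range of detection, normalize to your loading controls, and compare treatment with vehicle within each preparation. Give the difference with a confidence interval so that readers can see how large a change you could have missed. Include your viability counts, since tBHQ kills neurons at 10 µM and above.

Limit the claim to this pool and exposure, as it says nothing about Nrf2's ability to reduce excess or aggregated protein. Run the blot as designed and, if the bands match, report no detectable change in endogenous soluble α-synuclein.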